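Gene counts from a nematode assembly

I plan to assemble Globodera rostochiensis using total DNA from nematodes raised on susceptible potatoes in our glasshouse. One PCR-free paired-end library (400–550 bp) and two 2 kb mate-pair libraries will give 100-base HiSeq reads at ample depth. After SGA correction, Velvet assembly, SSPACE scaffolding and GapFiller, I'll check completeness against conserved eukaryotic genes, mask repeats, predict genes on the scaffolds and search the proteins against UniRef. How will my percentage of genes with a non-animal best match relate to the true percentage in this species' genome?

I first need to ask whose DNA is in the tube. These nematodes come from roots and soil, and their cysts carry bacteria and fungi, along with some potato debris. Washing reduces that load but rarely eliminates it, and nothing in my pipeline separates sequences by organism. At ample depth, even a minor microbe can assemble well, survive repeat masking and yield predicted genes. The completeness check won't warn me, because it asks whether expected genes are present.

Could there be enough to matter? Roughly, I expect 14,000 nematode genes, with a few percent having non-animal best matches. Bacteria carry about one gene per kilobase, so a single 4 Mb genome contains around 4,000. Even if a eukaryotic predictor recovered only a quarter, those would add about six percentage points, exceeding the signal I want.

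I can't simply discard every non-animal match, though. Cyst nematodes have real horizontally acquired genes, including cellulases and pectate lyases, so that would erase part of the true count.

My percentage will most likely overestimate the true one, possibly severalfold, depending on how clean the material is. Before counting, I should classify scaffolds by GC content, coverage and taxonomic matches, remove contaminant reads and reassemble. I would then retain foreign-looking genes that have nematode-like coverage and read-pair links to clearly nematode neighbours, with spliceosomal introns as further support.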